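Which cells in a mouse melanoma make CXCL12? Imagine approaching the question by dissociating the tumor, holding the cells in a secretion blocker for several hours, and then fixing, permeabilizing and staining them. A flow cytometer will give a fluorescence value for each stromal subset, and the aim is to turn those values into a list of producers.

Each value arises from three contributions: chemokine within the cell, chemokine attached to its exterior, and background. A blocker such as brefeldin A traps new protein within the cell but does not strip the exterior. Subtracting a control removes only background, leaving:

Corrected permeabilized signal = internal + surface.

One equation cannot fix two unknowns, and the surface term can dominate. It does so for CXCL12 on CD34-low αSMA-low fibroblasts from digested B16-F10 tumors.

Antibody is excluded from cold, intact cells, which supplies a second equation:

Corrected intact signal = surface.

The procedure follows directly. Divide each digest, stain one portion cold and intact and the other after permeabilization, and use the same antibody with a background control for each. Fixation can shift the scale, so compare them approximately. Where the second signal approaches the first, the protein is largely external.

Location does not reveal origin, so measure Cxcl12 transcript in each subset too. Keep a largely surface-stained subset as a candidate producer if its transcript is ample, and otherwise report only that it bears surface-associated CXCL12.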